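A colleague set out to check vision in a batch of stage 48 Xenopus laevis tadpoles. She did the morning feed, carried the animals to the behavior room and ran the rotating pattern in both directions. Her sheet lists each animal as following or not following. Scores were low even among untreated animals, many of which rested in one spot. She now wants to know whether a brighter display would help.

Scores like these arise from two things in turn: a tadpole has to swim a scorable path, and it then has to go the same way as the pattern. The recorded fraction is the product of those two fractions. Her sheet merges them, so a sighted animal resting after breakfast counts as a visual failure. Deleting the resting animals would only leave her with a small sample.

She should count the motionless tadpoles and check for carried-over food before touching the display. Then she should repeat the test after 24 hours without food, moving every group into clean medium after its final meal and omitting the morning feed. Each animal should be entered as clockwise, counterclockwise or other after 15 minutes of each rotation, with the two following fractions averaged. Meals resume straight afterward. Feeding just before and during a session belongs to avoidance training.

How much fasting helps has not been established, so she should try it on a few untreated dishes first and see that most animals keep moving and remain in good condition.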